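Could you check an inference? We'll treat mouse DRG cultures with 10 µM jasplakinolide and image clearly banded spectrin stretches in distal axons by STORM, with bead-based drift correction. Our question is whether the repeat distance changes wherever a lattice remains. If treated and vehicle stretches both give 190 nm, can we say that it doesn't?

Stage drift could blur the bands, but your beads take care of that.

Choosing only well-labelled objects can hide badly affected ones, much as receptor probes miss some impaired tumor T cells, probably through weak binding. Your drug does leave some stretches without spectrin while keeping most periodic, unlike NGF withdrawal, which disorders spectrin without reducing coverage. A claim about overall preservation would therefore need coverage as well as periodicity.

For omission to bias an answer, though, the omitted objects must belong to the population in question. You're asking about surviving lattice, and an empty stretch has no repeat distance. Go ahead with your selection, compare autocorrelation peak positions per axon, and report that the remaining lattice keeps its spacing, within your confidence interval.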